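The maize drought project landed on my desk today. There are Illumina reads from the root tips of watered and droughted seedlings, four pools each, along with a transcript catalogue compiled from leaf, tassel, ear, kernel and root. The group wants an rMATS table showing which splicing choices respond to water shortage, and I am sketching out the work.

Most people would run the whole catalogue and trust a severe P cutoff. But rMATS makes events from catalogued isoforms, even ones that roots never express, so identical reads can yield many more hits, some genuine and some nonexistent. Some nonexistent ones survive severe cutoffs. I need separate proof of both paths, from root long reads or from split reads at every defining junction, pooling treatments. Repeating the run with isoforms supported in either treatment will show which hits depend on the catalogue. I'll check those before discarding any.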